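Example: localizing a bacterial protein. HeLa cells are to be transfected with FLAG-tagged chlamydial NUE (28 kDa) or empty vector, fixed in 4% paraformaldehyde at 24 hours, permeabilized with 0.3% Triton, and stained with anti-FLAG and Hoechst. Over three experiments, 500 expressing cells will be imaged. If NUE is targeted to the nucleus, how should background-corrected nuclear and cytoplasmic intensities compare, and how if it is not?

FLAG adds only about 1 kDa, so tagged NUE is roughly 29 kDa, below the approximate 40 to 60 kDa range at which passive passage through nuclear pores becomes slow. Over 24 hours, an untargeted monomer would have ample time to enter the nucleus, and the mere presence of nuclear staining would say little. Diffusion, however, only equalizes concentrations. It cannot produce a severalfold excess in the nucleus, which requires active import or binding to something there. Because the measurement compares nuclear with cytoplasmic intensity, small size sets the baseline near one without erasing the distinction.

Cell shape could raise that baseline somewhat. A HeLa cell is thickest at the nucleus, so a uniformly distributed protein looks brighter there than in the thin periphery, particularly by widefield imaging. Against cytoplasm immediately beside the nucleus, or in a confocal section, the effect is usually modest, giving ratios of roughly 1 to 1.5. It could obscure weak enrichment, but would not mimic a bright nucleus surrounded by nearly empty cytoplasm.

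Selective extraction of cytoplasmic protein could also inflate the ratio, but most of that pool would have to be lost to imitate strong targeting. Here paraformaldehyde crosslinks the protein before Triton is applied, making such loss unlikely.

If NUE is targeted to the nucleus, background-corrected intensity within the Hoechst-defined region should clearly exceed cytoplasmic intensity in most expressing cells, plausibly by severalfold. If it is not, the two should be similar, with a ratio near one, or the cytoplasm should be brighter if NUE is held there by membranes or large complexes. Empty-vector cells should show only background. Strong enrichment would thus support nuclear localization, whether it arises through import or retention on chromatin.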